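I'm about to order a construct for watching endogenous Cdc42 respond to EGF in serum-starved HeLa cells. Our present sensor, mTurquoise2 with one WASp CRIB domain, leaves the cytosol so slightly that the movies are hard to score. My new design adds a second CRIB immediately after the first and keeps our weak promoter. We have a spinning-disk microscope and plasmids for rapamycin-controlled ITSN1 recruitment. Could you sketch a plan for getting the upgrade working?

Change the order before you send it. Adjoining WASp CRIBs are liable to coat the plasma membrane before EGF arrives, despite your promoter, probably leaving less response to measure. This rests on qualitative evidence from one construct, so let your own resting images decide.

1. Order dimericTomato–CRIB and CRIB–mTurquoise2–CRIB. Both partly avoid that premature binding and should move better than your present sensor, which becomes the reference.

2. Photograph all three in starved cells next to free fluorescent protein, and abandon any with a pronounced rim.

3. In low expressers, recruit the ITSN1 catalytic region and film for five minutes. Calculate 100 × (1 − after/before) from background-subtracted cytosolic signal. The dimer should lose a little under a third, about twice as much as a lone domain.

4. Confirm a rising membrane-to-cytosol ratio. Include a membrane marker, since EGF causes ruffling.

5. EGF also activates Rac, so test Rac and Rho activators, followed by binding to nuclear-anchored active GTPases. The dimer can bind overexpressed active Rac1, so choose an N-WASP CRIB sandwich if Rac discrimination is crucial.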